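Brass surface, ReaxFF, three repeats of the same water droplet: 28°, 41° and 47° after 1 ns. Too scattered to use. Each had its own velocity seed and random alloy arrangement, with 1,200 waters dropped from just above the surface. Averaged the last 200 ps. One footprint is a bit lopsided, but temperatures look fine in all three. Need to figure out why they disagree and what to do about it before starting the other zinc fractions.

My best bet is that the droplets haven't equilibrated, since 1 ns is short and contact lines can pin. I'll plot angle and base radius against time first, then check these in order.

1. If they're still drifting, I'll extend to 3 to 5 ns and average after the plateau.
2. If they've stalled at different angles, local zinc patches may be pinning them, which fits the lopsided footprint. I'll overlay footprints on surface zinc and any hydroxyls, then run three velocity seeds on one slab. Agreement would implicate the alloy arrangement.
3. If the angles jump between 50 ps blocks, I'll refit with each frame recentred, excluding the first two water layers.

If arrangement matters, I'll fix the top layer's composition and average at least five slabs per fraction, falling back on larger droplets if scatter persists. Before the other fractions, I'll also check that the slab stays nearly neutral, since EEM/QEq can charge metal and water oppositely and could bias all the angles low.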